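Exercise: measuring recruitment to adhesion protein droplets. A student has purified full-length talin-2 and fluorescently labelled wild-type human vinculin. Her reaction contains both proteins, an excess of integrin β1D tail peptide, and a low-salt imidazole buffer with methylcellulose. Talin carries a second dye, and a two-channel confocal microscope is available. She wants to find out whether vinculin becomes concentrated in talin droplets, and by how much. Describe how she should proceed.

She should use the wild-type vinculin she has. The construct becomes a problem when vinculin alone must drive condensation of autoinhibited talin-2. In that case both of its head–tail contacts have to be disrupted, by combining N773A/E775A with K944Q/R945Q/K1061Q. Here the reaction contains excess β1D tail peptide, which opens talin and condenses it. Those droplets recruit wild-type vinculin, so an ordinary recruitment assay is appropriate.

1. Prepare a buffer of 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP). Include an oxygen scavenger.
2. Calculate the salt contributed by the protein and peptide stocks, and keep the final amount equal in all samples. Condensation is sensitive to salt.
3. Combine talin-2, peptide and vinculin, and dilute them into the buffer. Try a few micromolar talin, keeping the peptide in excess, and titrate to find a convenient total droplet volume.
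4. Prepare a sample without peptide, which should give essentially no droplets. Prepare another without vinculin, which should still condense and will reveal any talin signal leaking into the vinculin channel.
5. Leave the samples for one hour at room temperature. Image them with identical settings, avoiding detector saturation.
6. Outline droplets in the talin channel and measure vinculin intensity in their centres and in the surrounding solution. After correcting for leakage, calculate enrichment as (inside − background)/(outside − background), using a buffer blank for the background. A ratio reproducibly above one indicates recruitment.
7. Confirm that the droplets are spherical, fuse on contact and recover after photobleaching. Compare samples of equal age, since recovery slows as droplets mature.

She can then report the enrichment, with its variation between independent mixtures, as recruitment of wild-type vinculin to peptide-induced talin condensates.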